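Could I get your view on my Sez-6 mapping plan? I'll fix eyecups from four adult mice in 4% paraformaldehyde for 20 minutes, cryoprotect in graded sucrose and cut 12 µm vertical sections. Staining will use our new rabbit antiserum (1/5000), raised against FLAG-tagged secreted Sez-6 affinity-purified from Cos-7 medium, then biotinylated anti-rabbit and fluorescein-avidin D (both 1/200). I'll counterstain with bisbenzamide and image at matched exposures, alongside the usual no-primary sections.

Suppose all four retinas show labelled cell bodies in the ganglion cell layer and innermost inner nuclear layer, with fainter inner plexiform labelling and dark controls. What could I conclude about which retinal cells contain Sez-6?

Your dark no-primary sections would deal with endogenous biotin, autofluorescence and sticky detection reagents, since all of those would appear without the antiserum. They cannot tell you what the antiserum itself binds.

That gap matters for a new polyclonal. The rabbit saw Sez-6, the FLAG tag and anything co-purifying from Cos-7 medium, and some antibodies could also recognise the related Sez-6L and Sez-6L2 proteins. Diluting to 1/5000 reduces weak binding but not a high-affinity cross-reaction. One such antigen in inner retinal neurons could produce part or all of your pattern, identically in four mice. The distribution is plausible for Sez-6, but it fits many other neuronal proteins too, so the size of this problem needs a test.

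Position also leaves cell identity open. Labelled cells in the innermost inner nuclear layer are probably amacrine, but roughly half the neurons in the mouse ganglion cell layer are displaced amacrines, and bisbenzamide won't reliably distinguish them from ganglion cells.

You could therefore conclude that the antiserum labels probable amacrine cells and unidentified ganglion cell layer neurons, but not yet that either contains Sez-6. Stain Sez-6 knockout retina alongside wild type, and attribute to Sez-6 only the labelling that disappears. Failing that, seek agreement with in situ hybridisation and an independent antibody. Absorbing with FLAG peptide and control Cos-7 medium is useful, whereas blocking with the whole immunogen would also remove cross-reacting antibodies and prove little. Then co-stain for RBPMS and an amacrine marker such as AP-2α to name the cells.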